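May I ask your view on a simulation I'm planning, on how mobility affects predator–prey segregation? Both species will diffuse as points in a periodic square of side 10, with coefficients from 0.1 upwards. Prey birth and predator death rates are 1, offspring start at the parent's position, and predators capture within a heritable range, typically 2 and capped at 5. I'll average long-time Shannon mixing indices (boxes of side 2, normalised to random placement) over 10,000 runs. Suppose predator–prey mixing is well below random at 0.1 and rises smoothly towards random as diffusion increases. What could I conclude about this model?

At a diffusion coefficient of 0.1, an individual moves roughly 0.6 units per unit time, well below the typical capture range of 2. Families therefore stay clustered while predators clear nearby prey. Faster diffusion should erase both effects.

The periodic square could constrain these patterns, since it spans only five typical capture ranges. To create the trend, however, wrapping would have to generate the low-mobility segregation itself. Dispersal and typical capture distances there are well below the side length, so local interactions suffice. Finite size could shift cluster spacing and how quickly mixing approaches random, especially if ranges evolve towards 5, but is unlikely to reverse the trend.

Birth at the parent's position also lowers mixing, because even independently clustered species often occupy different boxes. This may contribute substantially, but it is a real part of the model. It limits attribution to predation without invalidating the measured separation.

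The supported conclusion is that, in this model, low mobility produces predator–prey segregation at the scale of side-2 boxes, and increasing mobility progressively mixes the species, with no abrupt transition evident over the sampled values. This includes any evolutionary response of capture range, and the exact values apply to the chosen habitat and box size.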